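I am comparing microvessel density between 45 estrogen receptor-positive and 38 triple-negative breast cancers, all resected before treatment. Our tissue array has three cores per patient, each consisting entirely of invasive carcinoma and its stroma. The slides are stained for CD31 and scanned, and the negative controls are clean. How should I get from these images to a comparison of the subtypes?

Your existing CD31 slides suit this question. Marker choice becomes a concern when a comparison includes normal lobules or in situ lesions. Capillaries there can express CD36 with no detectable CD31, so they may be selectively missed, and validated vessels with either marker should be counted. Reports of that pattern are mixed, and you would need to check it locally if you added such tissue. All your cores contain only invasive carcinoma, where vessels are mostly CD31-positive and CD36-negative, so proceed with a standard count.

1. Hide the subtype labels and outline the evaluable tissue, omitting folds and necrosis.
2. Set a common threshold from your controls.
3. Count each separate CD31-positive vascular profile once, rejecting stained plasma cells and other leukocytes by morphology.
4. For each patient, divide the total vessels by the total evaluable area of their cores.
5. Have a second observer recount a subset.

Compare the subtypes using one density per patient, since cores from one tumor are not independent, and give the difference with a confidence interval.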